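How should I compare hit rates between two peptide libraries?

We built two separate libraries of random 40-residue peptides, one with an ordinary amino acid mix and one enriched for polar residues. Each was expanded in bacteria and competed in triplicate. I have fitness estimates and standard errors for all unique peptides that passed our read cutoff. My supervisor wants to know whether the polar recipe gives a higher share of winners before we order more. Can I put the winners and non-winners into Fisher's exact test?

Unique sequences in a random library can be close relatives. Errors in construction or propagation produce variants a residue or two apart, and these can have ample reads in all three replicates. Fisher's test would treat each as fresh evidence, so one successful founder with many variants could decide which recipe you buy.

Within each library, calculate all pairwise Hamming distances, including the constant flanks, or edit distances if lengths vary. Plot them. Unrelated pairs should center on 40(1 − Σp²), where p denotes that library's residue frequencies, while relatives sit near zero. Join sequences by single linkage and select a cutoff from the range over which membership holds steady. If there is no such range, inspect alignments and report the comparison at several cutoffs.

Now keep the most precisely measured peptide from each family and ask whether it rose significantly. Fill your two-by-two table with those family counts, and use them for each rate's interval too.

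Be careful with the purchasing conclusion. These rates apply to detectable families, and each winner only beat its own pool's average, which may differ between libraries.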